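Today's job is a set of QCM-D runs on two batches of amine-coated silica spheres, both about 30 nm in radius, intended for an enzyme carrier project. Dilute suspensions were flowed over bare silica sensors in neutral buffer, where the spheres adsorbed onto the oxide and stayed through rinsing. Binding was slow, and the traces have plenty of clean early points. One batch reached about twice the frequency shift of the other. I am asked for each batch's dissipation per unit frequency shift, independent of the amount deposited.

Unequal loading makes me ask how the particles are held. When linkers suspend spheres above a sensor, ΔD/|Δf| keeps drifting as roughly |Δf|^−0.15, and there is no usable zero-coverage intercept. These spheres sit directly on the oxide, with no tether holding open a gap. That problem does not arise, so the standard linear extrapolation is right.

I will use the same overtone and normalization for both batches and zero the signals just before adsorption. Then I will plot ΔD/|Δf| against |Δf|, drop the earliest points where noise dominates, and fit a straight line to the low-coverage portion. Its intercept at zero is the number requested.

I will leave the late data out. For adsorbed particles, frequency stops being proportional to coverage above about 5%, and dissipation usually peaks near 20%, so endpoint ratios would mix crowding into the comparison.

After checking that a modest change of window barely moves either intercept, I will send both values with their uncertainties, units and fitting ranges.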